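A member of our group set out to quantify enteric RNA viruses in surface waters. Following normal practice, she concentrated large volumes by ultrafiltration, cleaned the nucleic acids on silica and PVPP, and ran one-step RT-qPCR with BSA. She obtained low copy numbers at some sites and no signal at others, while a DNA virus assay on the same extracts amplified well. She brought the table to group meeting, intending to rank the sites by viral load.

Her ranking may reflect humic carryover as much as virus. Two cleanup columns can leave enough to suppress RNA detection, and a working DNA assay says nothing about reverse transcription. Albumin by itself may shift the Ct by a cycle or less.

What the mix lacks is T4 gene 32 protein (gp32), which coats single-stranded nucleic acids and may advance inhibited RNA targets by several cycles. For 100 reactions of 25 µL, she should include 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL non-acetylated BSA, giving 25 and 400 ng/µL. Standards get this mix too. Betaine and GC enhancers are no replacement, as they can cause outright failures.

Experience elsewhere is uneven and the data are few, so she should confirm the improvement by adding equal target RNA to extracts and water, in triplicate, with each protein, both, and neither. Afterwards, each sample needs that spike check in each target's own assay. Extracts more than about two cycles behind water need diluting or repurifying before they are ranked.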